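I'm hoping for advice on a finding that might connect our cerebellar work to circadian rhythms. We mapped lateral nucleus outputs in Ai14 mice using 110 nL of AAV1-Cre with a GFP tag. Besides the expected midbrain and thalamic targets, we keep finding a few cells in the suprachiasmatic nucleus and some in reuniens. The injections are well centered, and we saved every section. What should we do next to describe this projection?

First establish whether it starts in the cerebellum. That pairing raises the possibility of parabrachial infection, which can recur with well-centered injections, probably through flow along the superior cerebellar peduncle. The evidence is only qualitative, especially for suprachiasmatic labeling, but your saved sections let you check.

1. Mount the series along the peduncle and search the whole ipsilateral parabrachial nucleus, without skipping the external lateral part. Include surrounding cerebellar, vestibular and cochlear nuclei.

2. Hold imaging settings constant across parabrachial cells, injection center and ventrolateral thalamus. GFP matching the center suggests direct uptake of virus, while weak nuclear GFP suggests synaptic passage. Ignore tdTomato brightness, which needs very little Cre.

3. Look for dense central and basomedial amygdala fibers on that side. Set aside mice with these or with substantial parabrachial infection. In the others, compare your unexpected cells with any trace infection.

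4. Try smaller dorsal injections, remembering that disappearance could also mean you missed real projection neurons.

5. Trace retrogradely from both regions. Until that confirms lateral nucleus input, report both as unresolved and possibly due to leakage.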